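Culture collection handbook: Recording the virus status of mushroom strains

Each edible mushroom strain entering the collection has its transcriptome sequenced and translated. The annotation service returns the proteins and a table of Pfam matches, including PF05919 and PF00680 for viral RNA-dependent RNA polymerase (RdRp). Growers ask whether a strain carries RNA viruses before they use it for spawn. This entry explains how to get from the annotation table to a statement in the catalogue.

Never flag a strain from the Pfam label alone. These profiles have been trained partly on reverse transcriptase (RT) relatives, which fungi also carry, notably in mitochondrial introns. Such proteins can pass even strict score and coverage filters. Steps 1 to 3 are the essential correction.

1. **Make a tree of each source alignment.** Mark the RdRp and RT groups using members of known function. Repeat this for new releases, because membership can change.
2. **Train one profile per group.** This gives every protein two competing explanations. If there is no RT group, keep the original and obtain a separate RT profile.
3. **Calculate the RdRp bit score minus the RT bit score for every hit.** Advance only positive values, because these show a better fit to the viral group.
4. **Set an unresolved zone around zero.** Choose its width by processing known RTs and RdRps left out of training, since a slight lead may mean nothing. Prescreen uncharacterized fungal proteins before using them as negatives, as some may be viral.
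5. **Remove remaining RT-like proteins.** A strong RT match in BLAST or an RT-like PalmScan core catches cases that the profiles missed.
6. **Obtain at least two more kinds of support.** Accept a PalmScan RdRp core, Foldseek above 100 bits against an RdRp structure, BLASTP above 50 bits against a known RdRp, an RdRp HMMER domain score above 50, or a branch length under 1.5 to a known RNA virus. Put RTs in that tree, or everything will neighbour a virus. These thresholds are practical guides, and the tests are correlated.
7. **Check the strain's DNA.** Fungal sequence flanking the candidate indicates an endogenous copy, which can be transcribed without an infection.
8. **Log the number left after each filter.** Base the catalogue statement on the final set and list unresolved proteins separately, so that later curators can review the decision.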